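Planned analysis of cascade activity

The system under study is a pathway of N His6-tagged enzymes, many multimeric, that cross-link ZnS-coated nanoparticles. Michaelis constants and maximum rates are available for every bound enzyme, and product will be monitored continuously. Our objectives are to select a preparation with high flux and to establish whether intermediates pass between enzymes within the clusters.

Loading sequence will be the principal factor. Relying on premixed enzymes could understate attainable flux, since binding is rapid and probably locks in each enzyme's neighbors. We anticipate that pathway order will exceed premixing and that reverse order will fall below it. Reports from different groups conflict, so all three will be measured.

For pathway loading, buffered particles will receive one enzyme every 10 minutes, first reaction first, with gentle mixing. A further arm will receive 1/N of the particles ahead of each enzyme, with all additions 10 minutes apart. This refinement improves flux on quantum dots but remains unestablished on nanoplatelets.

All arms, including a particle-free control, will share enzyme concentrations and final incubation. Triplicates will be assayed unshaken and ranked by early flux.

For the fastest arm, we will extrapolate the linear phase to the time axis. Without channeling, this lag should be τ = Σ Km,j/(Vj − v0), where v0 is the first enzyme's rate, and Km,j and Vj are each downstream enzyme's Michaelis constant and maximum rate. Every Vj must exceed v0. A shorter lag will support channeling.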